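# Liver-directed SR-BI overexpression nearly empties adrenal lipid stores and blunts the corticosterone response to sepsis

A transgene aimed at one organ can impair another that barely expresses it. In mice with liver-directed overexpression of human SR-BI, a high-density lipoprotein (HDL) receptor, the adrenal cortex is almost empty of lipid droplets even at rest. Corticosterone still rises during sepsis, but falls roughly 40% short of wild-type levels. Neither negligible adrenal expression nor a rise from baseline therefore shows that the adrenals are normal, and excess deaths cannot simply be attributed to innate immunity.

The liver probably diverts the HDL cholesterol that the adrenals need to make corticosterone, leaving a shortfall that raises mortality. Alternatively, the deaths may reflect inflammation driven directly by the transgene in liver and macrophages, which steroids would also suppress.

To check your line, compare serum corticosterone with that of sex-matched wild-type mice 24 hours into sepsis, sampling at the same time of day. A clearly lower level flags a possible adrenal confound. Plasma HDL cholesterol is no substitute, because its measured drop ranges from modest (immunoassay, males) to nearly complete (enzymatic assay, females) for unknown reasons.

Glucocorticoid plus mineralocorticoid markedly improves survival in SR-BI overexpressers, so use this combination, although about half still die. A working regimen is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, given subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide immediately after sepsis is induced by cecal ligation and puncture. Follow with half doses daily for four days. Glucocorticoid alone rescues adrenal-specific SR-BI knockouts, but isn't established in overexpressers.

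The first design to try gives every genotype, including wild-type, both steroid and vehicle arms. Start with a small pilot, because this regimen's effect on wild-type mice isn't established, and the 3 mg/kg hydrocortisone that rescues those knockouts lowers their control littermates' sepsis survival. A survival gap can thus close because the controls do worse, so always judge rescue against each genotype's own vehicle arm.

The overexpression effect is known in males of one line during early, antibiotic-treated sepsis. It isn't established in females, later sepsis or other changes in HDL handling. Mice overexpressing the splice variant SR-BII lose over half their adrenal lipid and die as often as SR-BI overexpressers, yet show no clear corticosterone deficit or steroid rescue in this model. Where both are absent, pursuing non-adrenal mechanisms is reasonable.

By default, treat liver-directed SR-BI overexpressers as potentially adrenal-insufficient, and plan steroid and vehicle arms in every genotype before attributing a survival difference to innate immunity.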